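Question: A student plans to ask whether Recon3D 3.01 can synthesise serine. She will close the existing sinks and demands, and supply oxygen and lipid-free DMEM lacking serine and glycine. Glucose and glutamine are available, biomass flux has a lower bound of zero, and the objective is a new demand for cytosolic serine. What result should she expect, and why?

Model answer: Imported serine cannot give a false positive, because the medium contains none. Closing artificial sources raises a different issue, since it blocks any product whose precursors came only from them. In this model, the generic acyl groups Rtotal, Rtotal2 and Rtotal3 lose their triglyceride source. Growth is then impossible unless real acyl-CoAs are pooled into Rtotal-CoA and the three forms are linked.

That block will be present, but she neither requires nor maximises growth. Serine comes from the glycolytic intermediate 3-phosphoglycerate, with nitrogen from glutamate, by a route that uses no acyl groups. Whether phospholipids can be made has no bearing on the answer. She should run the calculation as designed and expect a positive serine flux.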